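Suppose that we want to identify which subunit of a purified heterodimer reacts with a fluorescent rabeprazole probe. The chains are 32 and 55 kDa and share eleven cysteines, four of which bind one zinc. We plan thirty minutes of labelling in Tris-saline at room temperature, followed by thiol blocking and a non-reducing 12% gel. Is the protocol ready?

**Analysis.** The protocol treats a label's final position as evidence about its original carrier. Whenever the two can part company, signal can appear where that carrier is absent. Fungal nuclei, for example, can stay bright with a fluorescent tag after the transcription factor that bore it has been degraded.

Here the separable link is a disulfide. Seven non-coordinating cysteines, plus any ligands freed by zinc loss, are potential attackers for half an hour. Expect a faint, diffuse target band and a labelled partner, which could be mistaken for the target. Blocking afterwards reverses nothing.

**Revised protocol.** Keep N-ethylmaleimide (NEM) present throughout a short labelling. Zinc largely shields its own cysteines from NEM, yet they still react with probe. Incubate 10 µL of complex (0.2 mg/mL) with 10 µL of fresh 40 mM NEM for ten minutes. Leaving the NEM in, add 10 µL of 3 µM probe. After 2.5 minutes, go straight into non-reducing sample buffer.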